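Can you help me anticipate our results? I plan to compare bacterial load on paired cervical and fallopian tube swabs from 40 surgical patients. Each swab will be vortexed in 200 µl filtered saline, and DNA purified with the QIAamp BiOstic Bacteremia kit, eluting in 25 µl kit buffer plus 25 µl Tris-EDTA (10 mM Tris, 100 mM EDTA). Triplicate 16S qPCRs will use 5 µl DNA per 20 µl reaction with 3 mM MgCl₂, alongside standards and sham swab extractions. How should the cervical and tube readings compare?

The cervix normally carries far more bacteria than the tube, but seeing that requires a working PCR, so inhibitors in the eluate matter. The kit should remove most of those from blood and tissue. The trouble is the EDTA you add at elution.

Mixing equal volumes of kit buffer and 100 mM EDTA gives 50 mM. Putting 5 µl into a 20 µl reaction leaves 12.5 mM EDTA against 3 mM magnesium. EDTA binds magnesium one to one, so virtually none remains for the polymerase. Standards in water or ordinary TE will amplify normally, while the sham extractions will look reassuringly clean because they are inhibited too.

Check whether 100 mM is a typo, since ordinary TE contains 1 mM. Elute in kit buffer alone or TE with 0.1 mM EDTA, repurify any existing eluates, and confirm amplification with a spiked control. You should then see cervical loads orders of magnitude above the tubes. As written, however, both sites will give essentially no amplification, and no comparison will be possible.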